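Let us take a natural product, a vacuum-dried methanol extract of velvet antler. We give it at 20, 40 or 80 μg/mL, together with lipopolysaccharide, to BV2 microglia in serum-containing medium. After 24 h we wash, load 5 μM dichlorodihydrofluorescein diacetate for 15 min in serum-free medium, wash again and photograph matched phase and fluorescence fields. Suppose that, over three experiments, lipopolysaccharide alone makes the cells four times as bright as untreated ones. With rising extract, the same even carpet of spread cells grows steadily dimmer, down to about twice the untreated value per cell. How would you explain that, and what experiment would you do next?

The extract most likely reduces the oxidant production that lipopolysaccharide provokes, or removes the oxidants as they form. Dying cells would also hold less dye, but killing on that scale should leave rounded cells and gaps. We see an unchanged carpet of spread cells, each one dimmer, so death is a poor explanation. The extract removes about two thirds of the induced signal, in a dose-dependent way. Next we would compare the full 24 h treatment with extract added only for the last half hour, measuring fluorescence, nitrite and inducible nitric oxide synthase. Rapid dimming would favour scavenging or direct enzyme inhibition, whereas dimming only after long exposure, with less synthase and nitrite, would favour suppressed activation.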